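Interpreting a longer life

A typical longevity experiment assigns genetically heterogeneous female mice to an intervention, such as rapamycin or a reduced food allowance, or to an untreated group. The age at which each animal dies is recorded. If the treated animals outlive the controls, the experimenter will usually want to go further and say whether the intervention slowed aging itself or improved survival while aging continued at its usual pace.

Convention answers with the Gompertz equation, ln h(t) = ln A + bt, assigning aging to the slope b and underlying vulnerability to the baseline A. For both interventions in these mice, however, cohorts maintained under different housing and feeding can agree in hazard ratio and disagree widely in how the benefit falls between A and b. This occurs even when one cohort's result is highly significant.

A single experiment should therefore lead with Kaplan–Meier curves and the Cox hazard ratio, which show benefit without determining aging rate. Parameters fitted from treatment onset may be added, with intervals, provided the lines match the observed log hazards and the interpretation withstands setting aside early and late deaths in turn. They describe that cohort.

Classification requires independent cohorts analysed from a common starting age. Calculate Δb, the treated slope minus the control slope, in each. Their difference has an approximate 95% interval of (Δb₁ − Δb₂) ± 1.96√(SE₁² + SE₂²), and the same calculation serves for ln A. A wide interval spanning zero does not demonstrate agreement. Classify the intervention for the conditions in which its split recurs, and otherwise describe it as improving survival.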